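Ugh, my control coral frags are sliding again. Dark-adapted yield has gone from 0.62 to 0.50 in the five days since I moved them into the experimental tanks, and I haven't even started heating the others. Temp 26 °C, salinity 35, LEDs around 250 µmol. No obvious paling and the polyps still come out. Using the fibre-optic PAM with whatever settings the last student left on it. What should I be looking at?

My best bet is light stress from the move, especially if the old tank was dimmer or had a different spectrum. Yield often falls before any paling. Measure PAR at frag height in both tanks, then shade half the frags to the old level, or 100 to 150 µmol. If they improve within three to five days, shade everything and ramp up by about 25 µmol every three or four days.

Check the PAM today too, using frags still in the source tank if possible. If those also read low, suspect the method. Zero it in tank water, fix the fibre 5 to 10 mm away, and aim for Fo around 300 to 500 on a Walz unit. The measuring light shouldn't make Fo creep up, and a 0.8 s pulse should plateau without overloading the detector. Measure at the same time daily, ideally before lights on, with one pulse per spot, since quick repeats depress yield.

If settings and shading make no difference, compare flow, alkalinity and ammonia with the source tank. Match the flow, change some water and run activated carbon if the plumbing is new.

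Hold off heating until yields have been stable near 0.6 for a week, which may take two or three weeks. If they drop below about 0.45 or tissue pales, move the frags back.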